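Ordering antigens in influenza B fusion vaccines

In mRNA vaccines encoding a foldon-linked antigen chain, placing another antigen ahead of influenza B hemagglutinin (HA) can lower hemagglutination inhibition (HAI) titers against B in mice. Treating antigens as interchangeable modules therefore risks a weak B response, even with flanking foldons and long linkers.

The loss can extend beyond the new junction. Putting the SARS-CoV-2 receptor-binding domain (RBD) ahead of a B–H3–H1 chain lowers both B and H3 titers, while sparing H1.

B HA may need a free N-terminus to fold or trimerize, although that alone would not explain the H3 loss. Alternatively, particular partners may mask the HA heads or cause faulty assembly. The following designs apply either way.

Put B HA directly after the signal peptide and attach the added antigen at the C-terminus. The secreted order B, H3, H1, RBD, joined by T4 foldons and long glycine-rich linkers, avoids both losses. In mice dosed on days 0 and 21, 12 µg of this mRNA in lipid nanoparticles gives HAI titers comparable to those from 6 µg of HA-only fusion mRNA. RBD-binding IgG appears similar with the RBD first or last, though protection against SARS-CoV-2 isn't established.

B HA can also perform poorly behind another B HA. If you need two, let each lead its own chain. Yamagata–H1 plus Victoria–H3, at 6 µg each, avoids the weak Victoria response.

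Instead of fusing the RBD, you can supply it separately. Mix 6 µg of HA-fusion mRNA with 6 µg of mRNA encoding two linked RBDs. This preserves HAI titers and may give more RBD-binding IgG than the single chain, at the cost of making and testing a second mRNA.

The penalty is known for B/Austria/1359417/2021, a Victoria strain, and the advantage of C-terminal addition for one RBD. Other strains or fusion partners may behave differently. In any fusion protein, however, order changes the free ends, junctions and neighbors, so retest every component after a change. In a similar construct, simply put B HA first, since this costs almost nothing during design.

If you need another order, compare it with a B-first version for secretion, assembly and binding of conformation-sensitive antibodies. If they look alike, compare day 35 HAI against every strain in mice, because cell assays shouldn't be assumed to predict the loss. Keep that order only if you can exclude a meaningful drop.

Ignoring order is right when each antigen has its own mRNA and signal peptide, including a conventional single ectodomain with a C-terminal foldon. When antigens share a chain, lead with B HA. If the added antigen may also need a free N-terminus, test both orders or encode it separately.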